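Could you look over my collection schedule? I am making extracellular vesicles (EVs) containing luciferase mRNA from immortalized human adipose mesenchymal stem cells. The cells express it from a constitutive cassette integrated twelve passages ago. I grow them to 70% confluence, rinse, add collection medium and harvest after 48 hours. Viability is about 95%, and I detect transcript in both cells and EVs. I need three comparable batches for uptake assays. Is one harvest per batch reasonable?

Yes, it is. A long collection becomes a concern when cells have just undergone plasmid nanoelectroporation. In that setting, EV mRNA can peak at about 8 hours and fade while particles keep coming, apparently because loading follows a temporary response to the pulse.

Your cassette was integrated twelve passages ago, and nothing in your procedure porates the cells. There is no pulse response to catch, so go ahead with your 48-hour harvest.

1. Match passage range, seeding density, medium volume and collection time across the batches.
2. Record cell number and viability at each harvest, since dying cells contribute RNA and debris.
3. Clear the medium by centrifugation, concentrate it and isolate small EVs by size exclusion. Process unused medium as a particle blank.
4. Count particles and quantify luciferase copies in DNase-treated RNA against a standard curve, with a control lacking reverse transcriptase. Report total copies and copies per particle.
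5. Check that the transcript is full length, then store all batches identically in single-use aliquots.

If the batches agree within the precision your assay needs, proceed to the uptake work.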